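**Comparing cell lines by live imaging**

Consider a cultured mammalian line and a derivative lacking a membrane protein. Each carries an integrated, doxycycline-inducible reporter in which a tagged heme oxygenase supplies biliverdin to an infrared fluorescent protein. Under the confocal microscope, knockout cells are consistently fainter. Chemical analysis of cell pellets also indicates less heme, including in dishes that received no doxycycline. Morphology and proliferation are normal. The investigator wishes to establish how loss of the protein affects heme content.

First obtain parental and knockout cells that lack the reporter entirely. Untreated dishes of the reporter lines cannot serve this purpose. The reporter destroys heme to make its signal, inducible promoters leak, and a small amount of enzyme may affect the two genotypes unequally. Chemical analysis then faithfully confirms a difference that the reporter helped create. Even in healthy cultures, an apparent deficit can conceal an increase caused by the knockout alone.

With these cells in hand, proceed as follows.

1. Culture each genotype in three states: reporter-free, uninduced and induced. Run independent biological replicates with the same medium, serum lot, heme supply and harvest time.
2. Determine heme chemically in all six groups, and normalize to a measure of biomass such as total protein.
3. Calculate R = knockout heme / parental heme for each state. Only the reporter-free R estimates the effect of the knockout itself.
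4. For each reporter state, calculate the interaction, log(R with reporter) − log(R without reporter), and its confidence interval. A clear departure from zero shows that the effect depends on the construct. Agreement between induced and uninduced ratios does not rule this out.
5. Immunoblot uninduced lysates for the tagged oxygenase. A band demonstrates leakage, although it does not prove that leakage caused the discrepancy.
6. Verify the reporter-free comparison by both pyridine hemochrome and porphyrin fluorescence assays. The latter removes iron from heme and also detects existing protoporphyrin, so subtract an unheated blank. If the assays still disagree, leave the result unresolved.

Evidence for reversal is narrow and comes from bacteria. It supplies no frequency or correction factor, so each new system requires the comparison above. Imaging remains useful for screening, but until reporter-free cells are measured, its conclusions extend only to the reporter lines.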